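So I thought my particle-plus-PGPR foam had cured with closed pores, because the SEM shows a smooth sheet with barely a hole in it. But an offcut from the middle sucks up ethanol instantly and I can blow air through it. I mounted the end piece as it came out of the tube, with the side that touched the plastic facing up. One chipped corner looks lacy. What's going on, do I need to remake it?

You almost certainly don't need to remake it. You've imaged the skin that commonly forms where an emulsion touches plastic, as a thin film of monomer wets the wall and cures into a smooth sheet. Instant ethanol uptake and airflow show that the interior is interconnected, and the lacy chip is a glimpse of it.

To see the real structure:

1. Take a dry piece from the middle and snap it, since a blade can smear the pores shut. If it bends, fracture it after cooling in liquid nitrogen.
2. Mount it with the fresh face up, run carbon or silver paint down one side, and sputter coat with about 10 nm of gold to limit charging.
3. Start around 200× and work up to a few thousand. Expect rounded cavities with smaller windows in their walls.

Put a fragment that includes the outer edge on the same stub, so you can see the skin and the foam beneath it in one image.

If you need flow through the whole piece, trim or sand about a millimeter off the inlet and outlet faces and rinse away the dust. The side skin can stay, as it helps keep flow running lengthwise. Should you ever need open surfaces straight from the mold, try a small batch in glass, which the emulsion wets differently.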